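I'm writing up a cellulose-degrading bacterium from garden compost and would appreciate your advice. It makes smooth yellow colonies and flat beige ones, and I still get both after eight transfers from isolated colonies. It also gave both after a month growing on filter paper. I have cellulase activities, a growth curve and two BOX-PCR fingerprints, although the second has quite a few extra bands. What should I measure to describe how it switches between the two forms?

First find out whether anything is switching. Two organisms that adhere to each other can seed a perfectly isolated colony at every transfer, and they can grow on filter paper together too. Your observations fit that explanation, and a ninth streak is unlikely to settle it.

1. Grow three or more independent cultures and repeat the BOX-PCR. Broadly different patterns suggest a mixture, but don't read much into one band.

2. Break up the colony before plating, which matters more than anything else here. Put a single colony into buffer with sodium deoxycholate and run the vortexer flat out for five minutes. There is no standard concentration, so set up a dilute series and one tube without detergent. Continue with a concentration at which yellow and beige both survive. Deoxycholate inhibits many Gram-positive bacteria, and wiping out one partner would leave a deceptively clean plate.

3. Plate dilutions and keep them for a week at minimum, so that a slow partner has time to show. Pick several yellow and several beige colonies.

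4. Replate and fingerprint those lines. Look for a single colony form and a repeatable pattern in each.

5. Return each line to filter paper by itself, with uninoculated controls, and check that you recover only the form you added. Keep any line that leaves the paper intact, as it may be a companion of the degrader.

6. Sequence the 16S rRNA gene of each, and back up the identification with housekeeping genes or MALDI-TOF. Even if the species names agree, the fingerprints may reveal different strains.

If yellow and beige breed true and are genetically distinct, write them up as two strains isolated together, and redo the cellulase assays and growth curve for each. A switching study becomes reasonable if they match genetically, particularly if well-dispersed cells keep giving both. Until you know, say that purity is unresolved.

The evidence for this treatment is thin and comes from nodule bacteria, and clumping is only the likely mechanism. Your detergent-free tube will help show whether deoxycholate adds anything for this culture.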